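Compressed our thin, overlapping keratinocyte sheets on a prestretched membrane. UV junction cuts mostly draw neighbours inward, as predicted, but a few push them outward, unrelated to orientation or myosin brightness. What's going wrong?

I'd first suspect that the outward cuts hit a different layer, or two at once. Where thin sheets overlap, UV can easily reach both, and they needn't carry the same load. Cells attached to the membrane are compressed on release, while those riding over them may slip and stay tense. Take a fine z-stack before and after each cut, and see whether the outward cases coincide with overlaps. If so, cut only single-layered regions or plate more sparsely.

Include a red or far-red nuclear label in those stacks, since overlapping cells can tuck a nucleus beneath a junction. Hitting one is associated with outward movement in fly amnioserosa, though keratinocytes may differ. Score hits blind to direction, and see whether aiming clear of nuclei removes the outward cases.

Next comes a cavitation bubble or a nick in the stretched membrane. Bubbles give an abrupt radial jump, often visible in fast brightfield imaging. For the membrane, attach fluorescent beads and fire at a bare area, where they should stay still. In either case, lower the energy to just above cutting threshold and focus more apically.

Finally, some patches may really be under tension, because the membrane released unevenly or the cells have adapted. Keratinocytes can rebuild tension within minutes to tens of minutes, and myosin brightness is a poor gauge of net stress. Measure local strain from the beads and cut at a fixed, short delay after release, ideally once per membrane.

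If clean, early, single-layer cuts that spare nuclei still occasionally open, probably nothing is going wrong. Report that fraction alongside uncompressed controls, and try a larger release, short of buckling, which should make it fall.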